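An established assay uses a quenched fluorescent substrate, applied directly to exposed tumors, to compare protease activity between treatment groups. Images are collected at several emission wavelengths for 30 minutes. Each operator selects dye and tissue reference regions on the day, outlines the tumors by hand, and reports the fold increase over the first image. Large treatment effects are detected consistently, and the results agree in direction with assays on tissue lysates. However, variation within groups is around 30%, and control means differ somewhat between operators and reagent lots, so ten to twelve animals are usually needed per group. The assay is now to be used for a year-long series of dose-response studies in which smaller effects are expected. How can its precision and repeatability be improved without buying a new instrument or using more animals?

Replace fold increase with the baseline-subtracted initial slope, because dividing by a dim, timing-sensitive first image amplifies noise. Then standardize the rest:

1. Unmix with one fixed spectral library, removing daily reference selection. Intact substrate's glow can pass for activation, so unmix it separately if its spectrum is reproducibly distinct. Record it on skin immediately after application and activated substrate on tumor at peak, subtracting autofluorescence from both.
2. Outline tumors blinded, using a written rule on white-light images.
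3. Reserve one substrate lot in single-use aliquots, and compare any replacement against it using purified enzyme.
4. Fix dose, timing, tissue temperature, exposure and working distance, and image a stable fluorescent standard daily.
5. Balance doses and controls across days and operators, and fit one dose-response model with day as a block.

Reanalyze existing images first, with and without the intact component, to see which analysis changes reduce variation most. If scatter remains high, co-apply a spectrally distinct, always-on reference dye and use the ratio to correct for uneven delivery.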